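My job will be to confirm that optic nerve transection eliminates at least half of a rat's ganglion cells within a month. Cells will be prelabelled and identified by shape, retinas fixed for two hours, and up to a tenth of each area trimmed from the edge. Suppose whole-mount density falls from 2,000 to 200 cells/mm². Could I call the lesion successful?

Part of each specimen goes in the bin, and an average shifts whenever the binned part is atypical. Here it is the sparse periphery, whose removal inflates density. Unequal trimming could hide or imitate a modest difference.

To change my answer, though, it would have to bridge the gap between 90% loss and 50%. Removing a tenth of the area can inflate control density by only about 11%, even if that tenth is empty. And a lesioned rim retaining its normal 500 cells/mm² would bring the average only to about 230.

The bias may be present, but it can't approach my threshold. I'll divide counts by each mount's own area as usual and, given that result, call the lesion successful.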